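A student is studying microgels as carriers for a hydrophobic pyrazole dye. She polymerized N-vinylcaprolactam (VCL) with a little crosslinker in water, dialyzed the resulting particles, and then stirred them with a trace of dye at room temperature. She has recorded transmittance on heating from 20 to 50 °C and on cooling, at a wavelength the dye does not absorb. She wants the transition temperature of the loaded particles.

A swollen microgel is mostly water and scatters light weakly. Warming drives water out of its poly(VCL) network, increasing the refractive index contrast, so less light reaches the detector.

This reasoning requires VCL in the particles. That can fail when a fast-reacting comonomer with hydrophobic groups near the backbone is present during batch polymerization, because it can form particles largely by itself. Here the pyrazole arrived after the network had been made and purified. It could not have kept VCL out, and the standard turbidity analysis applies.

Each thin layer of a dilute dispersion removes a fixed fraction of the light, so dI/dx = −τI, where I is intensity, x is depth and τ is turbidity. Integrating over the path length L gives τ = −ln(I/I₀)/L, with I₀ measured through a water blank.

Since collapse raises τ, she should plot τ against temperature and report the point of steepest rise. A return to the starting value on cooling shows reversibility. Aggregation also changes turbidity, so a size measurement on the warm sample is a useful routine check.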